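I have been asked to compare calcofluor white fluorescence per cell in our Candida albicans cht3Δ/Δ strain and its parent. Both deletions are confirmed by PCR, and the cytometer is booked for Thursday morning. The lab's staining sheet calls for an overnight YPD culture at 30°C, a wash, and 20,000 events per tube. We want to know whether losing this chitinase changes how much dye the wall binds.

Will one event be one cell? Not from YPD broth, where this mutant's daughters stay attached. A chain of four would look roughly four times as bright with no wall change at all. Sonication may leave the septa joined, and discarding chains could leave me an odd minority.

The defect depends on growth conditions, so I should change the culture. On Tuesday evening I'll streak both strains on Winge agar (0.3% yeast extract, 0.2% glucose, 2% agar, w/v) for 24 hours at 30°C. On Wednesday I'll restreak on fresh Winge agar for 14 hours at 30°C. On Thursday I'll scrape, wash and resuspend in PBS, with no broth in between.

Support for this is only qualitative, so I'll score a few hundred particles per strain under the microscope, with broth-grown mutant as a clustered control. Cell bodies divided by particles should be similar for the two plate samples. After staining, I'll gate on area versus width in forward and then side scatter, and compare singlet fractions. If chains remain, I'll measure cells by imaging.

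My figure must state medium and growth phase, because the wall may differ in broth.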